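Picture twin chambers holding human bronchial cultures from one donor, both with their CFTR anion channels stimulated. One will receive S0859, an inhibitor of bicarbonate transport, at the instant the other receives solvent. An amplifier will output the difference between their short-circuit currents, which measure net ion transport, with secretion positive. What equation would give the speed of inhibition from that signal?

Most people would fit D(t) = D∞ + A·exp(−t/τ) from addition, with plateau D∞, amplitude A and time constant τ. But S0859 briefly raises current in human bronchial cultures, and the solvent twin cannot cancel that. The signal therefore contains an extra term, B(t), and reduces to the simple decay only once B fades.

Time B in a CFTR-blocked pair, then try fitting beyond it. Subtract that pair's signal only if it returns to baseline, or you would remove inhibition too. As this remedy is unproven, refit later. Report τ if unchanged, and otherwise give plateau inhibition.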